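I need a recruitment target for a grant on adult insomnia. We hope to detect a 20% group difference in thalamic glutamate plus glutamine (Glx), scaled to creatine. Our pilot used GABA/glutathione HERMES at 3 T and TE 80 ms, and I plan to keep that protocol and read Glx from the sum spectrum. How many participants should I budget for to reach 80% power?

Your budget depends mostly on which spectrum supplies Glx. At two-sided α = 0.05, allow about 16 × (CV/d)² per group, where CV is SD/mean as a percentage and d is 20. These are rough thalamic planning values.

| Source | Assumed CV | People per group |
|---|---|---|
| Short-TE PRESS | 20% | 16 |
| GABA difference spectrum | 35% | 49 |
| Sum spectrum | 55% | 121 |

Although the sum keeps all transients without subtraction, its Glx is usually the most variable and can depend on linewidth. Neither HERMES estimate reliably ranks participants like PRESS, so a conversion factor cannot make them interchangeable.

I would request a few extra minutes for same-voxel short-TE PRESS, make it primary, and add an allowance for unusable scans. If that is impossible, label Glx exploratory, size the study for the difference spectrum, and reserve the sum for sensitivity analysis. Adjust for linewidth and scanner either way.

Results differ across labs and software, so calculate both CVs and their measures' linewidth correlations in your pilot before committing to a number.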